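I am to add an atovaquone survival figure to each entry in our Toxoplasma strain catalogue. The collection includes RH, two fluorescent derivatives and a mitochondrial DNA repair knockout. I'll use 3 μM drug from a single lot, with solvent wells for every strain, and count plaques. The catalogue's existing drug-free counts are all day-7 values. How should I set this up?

Unequal viability between stocks is the obvious worry, but dividing by each strain's own solvent count handles that.

I'm less comfortable about inheriting one reading date for a collection with a damaged member. Slow cases get filed with the incapable ones if I look too soon. Campylobacter typing has this trouble: isolates that release hydrogen sulfide slowly are negative at three days and land in the non-producing category, though most are positive by five.

My knockout could be misfiled the same way. I'd enter zero survival, and everyone consulting the catalogue would believe it highly sensitive.

Repair mutants can live through continuous atovaquone without forming plaques by day 7, so I need a later count. I'll allow 4–5 hours for invasion, add drug and leave it on. Solvent plates get fixed on day 7. On days 5 and 7, I'll search treated spares for healthy vacuoles. As day 12 comes from just one lineage, I'll confirm it on those spares, then fix every strain's treated plates together and record both dates.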